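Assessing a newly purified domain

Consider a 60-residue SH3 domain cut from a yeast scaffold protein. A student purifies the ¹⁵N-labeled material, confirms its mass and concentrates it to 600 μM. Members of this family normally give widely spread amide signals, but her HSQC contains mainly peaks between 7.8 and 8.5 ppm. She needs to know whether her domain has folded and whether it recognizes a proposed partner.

This pattern cannot establish disorder, because aggregation of a folded domain broadens away the core signals while sparing mobile ones. Before remaking the protein, record a much longer spectrum at about 20 μM, then titrate in CHAPS to roughly 10 mM at constant pH and temperature. Recovery of many dispersed peaks points to a fold that aggregation had concealed. Since detergent may hinder recognition, also test binding without it. Mix the ¹⁵N-labeled partner with a slight excess of unlabeled domain, and compare intensity losses and shifts with those caused by a nonbinding domain.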